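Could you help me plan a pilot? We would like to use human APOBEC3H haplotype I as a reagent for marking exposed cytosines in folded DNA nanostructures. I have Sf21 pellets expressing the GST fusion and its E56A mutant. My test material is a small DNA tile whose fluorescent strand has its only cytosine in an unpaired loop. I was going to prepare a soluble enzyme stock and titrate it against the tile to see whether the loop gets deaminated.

Making a soluble stock is the normal start, but elution can leave this fusion with no measurable activity. You could then blame an inaccessible loop or a useless enzyme for a loss that occurred during purification. I would run the pilot this way.

1. Fold the tiles beforehand, since even resin-bound enzyme declines at 4°C.
2. Capture both proteins on glutathione beads, wash them, and use them at once without eluting.
3. Add tile at 100 nM to the slurry. In separate tubes, use an unstructured oligonucleotide whose lone cytosine follows a thymine. Mix gently for two hours at 37°C, provided the tile tolerates that.
4. Recover the supernatants, apply uracil DNA glycosylase and then alkali, and measure cleavage on a denaturing gel. E56A should give none.
5. Carry a tile with uracil in the loop through the same steps to verify recovery and cutting.

Product from the unstructured substrate shows that the enzyme works, which makes the tile result interpretable. Treat any preference as approximate. If your eventual application needs free enzyme, try Strep-tagged protein from human cells, eluted with desthiobiotin.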